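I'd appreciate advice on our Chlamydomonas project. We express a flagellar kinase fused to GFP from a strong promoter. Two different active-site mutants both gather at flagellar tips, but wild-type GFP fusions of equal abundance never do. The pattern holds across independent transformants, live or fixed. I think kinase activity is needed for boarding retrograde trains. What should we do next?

Change the fluorescent protein before studying boarding. Your alleles, transformants and imaging conditions all share GFP, so their agreement cannot clear it. Many GFP variants associate weakly with themselves. An impaired kinase might reach a local concentration at which this traps it, while an equally abundant active kinase never does. Evidence for that mechanism is limited, but the whole phenotype could depend on the tag.

1. Look up whether your GFP is monomeric.
2. Make wild-type and mutant mCherry fusions, altering nothing else in the design. Verify that the new wild type is functional, ideally by rescue.
3. Choose green and red transformants with similar expression and profile their flagella.
4. Compute (mean tip − background)/(mean shaft − background). Ask whether mutant exceeds wild type in each color by more than transformants differ.

If both colors show enrichment, add a transport marker in a second color and record kymographs to test your idea. If only GFP does, keep the accumulation out of your model as a probable artifact. A monomerized GFP version can then help establish which color was faithful.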